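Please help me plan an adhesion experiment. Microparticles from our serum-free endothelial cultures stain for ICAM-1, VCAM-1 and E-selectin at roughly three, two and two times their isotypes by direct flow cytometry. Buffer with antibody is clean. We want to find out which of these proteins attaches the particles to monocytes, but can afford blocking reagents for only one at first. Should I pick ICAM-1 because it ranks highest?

Hold the order, because that ranking may reflect antibody stickiness. Microparticles lacking an antigen can still stain above isotype and buffer controls. For each marker, confirm that some control cells lack it and make several batches of their microparticles exactly as you make yours. Stain equal particle amounts with the same filtered, titrated conjugate at the same concentration, then calculate test minus negative particle fluorescence. Shortlist only markers whose difference consistently exceeds the spread among negative batches, treating the others as undetected rather than absent. Confirm your choice by immunogold electron microscopy before building the blocking experiment around it.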